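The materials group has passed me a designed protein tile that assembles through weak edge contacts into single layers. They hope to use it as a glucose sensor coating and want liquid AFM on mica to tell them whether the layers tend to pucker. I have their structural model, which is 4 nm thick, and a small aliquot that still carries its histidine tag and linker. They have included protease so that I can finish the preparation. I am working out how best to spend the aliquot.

What matters most is how the layer attaches. If I cut the tag off, the tiles may not bind negatively charged mica. I would then reach for magnesium and extra protein, and might pin a puckered layer flat and tell the group exactly the wrong thing. Left on, the tag can act as a short, positively charged leash that permits bending. The protease stays in the freezer.

First I will locate the tag on the model, since that side will probably face down. I will dilute into MES at pH 6.5 with no divalent cations, because histidines gain charge below pH 7. I will deposit around 50–100 ng, hoping for separate islands with exposed mica to define zero height. If I see nothing, I will drop half a pH unit or add a little protein before considering magnesium. Additions must be small, as the surface can fill suddenly.

I will give assembly up to about an hour, following it by rescanning and varying the wait or monovalent salt if necessary. Glutaraldehyde could break up the layers, so I will not fix them. Patches can rearrange within minutes, so each scan gets its own analysis, with no averaging between them.

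A layer somewhat taller than 4 nm, perhaps around 5 nm, would support tethering. For each patch I will take a cross-section and compute arctan(rim rise / horizontal distance) to get its slope. A rise far below 4 nm is unlikely to be a second layer, and puckering in a lone island is unlikely to come from crowding.

I am borrowing this approach from microcompartment shell proteins, and even there the tag's role is not cleanly separated from those of magnesium and loading. I will therefore request a version with another linker or a short lysine tag, plus a related tile with the original tag. Puckering that persists across tethers while the relative stays flat would point to the tile itself. The group will still need to check it on their sensor surface.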